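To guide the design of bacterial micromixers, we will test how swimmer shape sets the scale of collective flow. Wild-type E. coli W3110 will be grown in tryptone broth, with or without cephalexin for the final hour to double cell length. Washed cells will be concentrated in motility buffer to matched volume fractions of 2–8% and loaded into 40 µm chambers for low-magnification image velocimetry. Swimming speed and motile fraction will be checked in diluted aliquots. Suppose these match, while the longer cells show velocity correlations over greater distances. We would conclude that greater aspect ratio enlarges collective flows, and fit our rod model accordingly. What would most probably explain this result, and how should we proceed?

Would doubling cell length enlarge the flows? It could, since longer rods align more readily and begin moving collectively at lower density. But the chamber is only 40 µm deep. Its walls damp flows much wider than that gap. Once collective motion develops, I expect depth to set much of the scale, with length playing a smaller part. So I want to know what else could differ.

What are the cells doing while concentrated? They consume oxygen, and dilution would hide any resulting slowdown. Still, matched volume fractions should give roughly similar demand. Depletion could affect both groups, but it doesn't obviously favor longer correlations in one. Is cephalexin damaging them? Matched speed and motile fraction make serious damage unlikely.

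Could they be sticking together? Here the strain matters. Wild-type W3110 can express antigen 43, a surface adhesin that binds itself on neighboring cells. Swimming drives the collisions, and attractants released by clusters can recruit more cells. Washing does not remove the adhesin. Longer cells offer more contact area and can bridge more neighbors, so I would expect larger clusters at the same volume fraction.

Would the planned checks catch that? Probably not. Pipetting and dilution can disperse loose clusters, leaving normal swimmers. At low magnification, cells moving as a clump simply look like a patch of correlated velocity. The rod model would then attribute adhesion to shape.

I think the likeliest explanation is greater antigen 43 aggregation among the longer cells. I am only moderately sure, but that is enough to postpone the fit. I would repeat the comparison in a W3110 flu deletion, which lacks the adhesin. I would also image both strains undiluted at high magnification over the recording period, looking for growing clusters. Fit the model to whatever length effect remains in the dispersed suspension.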